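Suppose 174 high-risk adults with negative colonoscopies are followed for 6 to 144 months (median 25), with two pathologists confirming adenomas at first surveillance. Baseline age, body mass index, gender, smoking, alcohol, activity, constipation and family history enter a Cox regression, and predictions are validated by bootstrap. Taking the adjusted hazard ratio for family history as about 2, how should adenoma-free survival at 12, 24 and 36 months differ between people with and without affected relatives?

Under a Cox model, a hazard ratio of 2 means that adenoma-free survival with a family history equals the square of survival without one, other predictors being equal.

This assumes a constant ratio. A changing effect would alter the size of the gaps, but reversing them would require family history to become protective. Inherited susceptibility persists, and 12 to 36 months brackets the median follow-up, so a large departure there is unlikely. Schoenfeld residuals can check this, with drift more of a concern in the sparse tail towards 144 months.

Adenomas are also dated at detection, so earlier surveillance of people with affected relatives could inflate the ratio. Explaining a doubling would require substantially different schedules, which are not indicated in this uniformly high-risk group. The curves should nevertheless be read as time to detected adenoma.

People with affected relatives should therefore have lower adenoma-free survival at all three times, with the gap probably widening. Absolute values require the baseline curve. Purely for illustration, survival of 95%, 85% and 70% at 12, 24 and 36 months without a family history would correspond to about 90%, 72% and 49% with one.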